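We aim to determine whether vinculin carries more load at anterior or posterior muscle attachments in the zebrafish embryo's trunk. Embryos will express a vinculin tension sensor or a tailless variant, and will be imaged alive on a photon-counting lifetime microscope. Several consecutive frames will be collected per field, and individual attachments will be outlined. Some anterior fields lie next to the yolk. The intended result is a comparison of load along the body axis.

The customary analysis averages the decay components and subtracts the tailless value, which mixes tissue fluorescence into the reading and trusts an untested zero. Anchorless controls do generally have shorter lifetimes than their sensors, embryos included. However, two nuclear envelope sensors can show the opposite order in mouse embryos. That evidence is narrow and supplies no correction for fish, so the baseline will be tested directly.

1. Decays will first be summed over each field and modelled as A·exp(−t/τauto) + B·exp(−t/τsignal), convolved with the measured instrument response. Fitting will maximise the Poisson likelihood, and one exponential will be used where two are unjustified.
2. A single automatic goodness-of-fit criterion, applied over candidate end points, will exclude late background that would lengthen the estimate.
3. Frames will be combined for each attachment, sacrificing faster dynamics. Only A, B and τsignal will vary, with the remaining parameters taken from that field. The outcome is τsignal, because including probable autofluorescence could make attachments near the yolk look slack.
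4. Donor-only embryos will be added and should give the longest lifetime. They allow efficiency to be calculated as E = 1 − τ(sensor)/τ(donor-only), but leave zero force unknown.
5. Tailless vinculin will be checked for the same localisation as the sensor, and their means will be compared. Equal spread will not count against the sensor.
6. Tailless lifetimes will be measured at both axial positions. If they shift with the sensor's, we will suspect an artefact.
7. Sensor embryos will receive Rho-kinase inhibitor or vehicle, with shortening expected on relaxation. Others will be stretched and assessed for changes in mean and variance.

Provided force dependence is established, the primary result will be the anterior–posterior difference in sensor lifetime, with one value per embryo. Baseline-subtracted values will be added only if the tailless construct is properly localised, regionally constant, shorter-lived than the sensor and approached during relaxation.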